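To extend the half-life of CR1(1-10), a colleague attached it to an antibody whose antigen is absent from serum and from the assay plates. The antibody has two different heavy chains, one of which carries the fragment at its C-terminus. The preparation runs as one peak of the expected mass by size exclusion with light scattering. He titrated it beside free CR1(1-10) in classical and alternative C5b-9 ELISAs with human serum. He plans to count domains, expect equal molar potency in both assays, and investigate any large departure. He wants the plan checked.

His plan is sound. Counting domains becomes misleading when one molecule carries two CR1(1-10) units. Such fusions can be about 6 to 12 times as potent as the monomer in the alternative pathway, probably because the units bind neighboring C3b molecules, while remaining near twofold in the classical pathway.

Here only one heavy chain carries the fragment, so there is no tethered partner to reach a second C3b. The sizing result gives no sign of aggregates that might supply one, and the antibody has no antigen to concentrate it on the plate. A ratio near one is the right starting expectation for both pathways.

He can proceed in the ordinary way.

1. Express each concentration as moles of intact protein. Equal masses would contain very different numbers of CR1 units.
2. Keep fusion and reference on the same plate, with the same serum dilution and the same treatment of that dilution in the calculations.
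3. Fit curves that include upper and lower plateaus, then calculate R = IC50(monomer) / IC50(fusion) for each assay. With one unit per molecule, R is already the relative potency per unit.
4. Compare each R with one, using independent repeats to judge the noise. Include the unfused antibody, which should not inhibit.
5. If R is reproducibly low, check for overestimated concentration, inactive protein or hindrance at the attachment site. If it is high, check for a degraded reference, a concentration error or aggregation during storage.
6. If routine limits are needed, use the mean of log R plus or minus three standard deviations from independent runs of verified lots.

An alternative-pathway ratio near one would mean that this fusion has kept the fragment's activity as intended. It would give him no reason to search for clipping or to reject the preparation.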